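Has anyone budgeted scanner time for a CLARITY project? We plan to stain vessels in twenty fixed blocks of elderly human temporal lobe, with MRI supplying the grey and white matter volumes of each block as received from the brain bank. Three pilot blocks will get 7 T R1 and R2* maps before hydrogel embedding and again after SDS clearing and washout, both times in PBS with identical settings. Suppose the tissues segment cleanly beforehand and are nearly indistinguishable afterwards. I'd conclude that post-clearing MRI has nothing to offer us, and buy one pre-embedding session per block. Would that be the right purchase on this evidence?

The required measurement is the grey and white matter volume of each block as received, so the question is whether a later scan could improve it. Contrast in R1 and R2* depends heavily on myelin and iron. SDS removes most lipid, and processing may also remove some iron, leaving two similarly water-rich gels. A collapse in contrast is therefore physically reasonable.

An artefact seems less likely. Both scans use PBS and identical settings, washout limits residual detergent, and the clean initial segmentation shows that the protocol works on this material. Three blocks would be too few to establish a subtle change, but a near-total loss in all three is adequate for a purchasing decision. Age-related white matter damage could blur some boundaries in the remaining blocks, although clearing would hardly restore them.

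Swelling is potentially larger. A 10% linear expansion adds about a third to the volume, which would matter if vessel densities were calculated in cleared dimensions. Here, however, the reference volumes are deliberately those before processing. Relating the microscopy to them requires outlines and landmarks, which the optical images and block dimensions can supply without another scanner session.

Residual iron might still produce focal R2* signals after clearing, for example around old microbleeds, so losing grey and white contrast does not prove that the images contain no information. Such deposits are outside the stated aim, though. Nor could MRI replace the vessel stain, since capillaries are under ten micrometres across and practical voxels are tens of times wider.

One pre-embedding session per block is very likely the right purchase. It measures the tissue in the state of interest, while the necessary contrast is present, and the supposed pilot result gives this project no reason to pay for a second.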